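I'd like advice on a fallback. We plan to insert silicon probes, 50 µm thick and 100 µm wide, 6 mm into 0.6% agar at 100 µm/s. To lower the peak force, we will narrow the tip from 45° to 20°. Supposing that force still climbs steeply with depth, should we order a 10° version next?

You would be changing only the front of something with a long buried length. Resistance arises both where material is being opened and where it slides along the sides, and improving one helps little if the other dominates.

At 6 mm, plenty of silicon touches agar. If that contact supplies most of the load, another mask will buy you a more fragile tip and little relief.

Cracking remains a candidate. In shallow agarose insertions, thin, sharp polyimide can cut straight at nearly unchanging force, while thick or blunt tips can form cones, pack the gel ahead and give slopes tens of times higher. Yet a sharp probe's force can rise about fivefold over your distance in agar, and lubricating silicon can reduce peak force in agarose roughly eightfold. Reports from different labs conflict, so neither explanation is assured for your setup.

Before ordering, compare bare and lubricated probes at full depth, recording withdrawal as well. Film both with a crack dye, such as 2 mg/mL DiI in ethanol, since lubricant might alter the fracture. If you see cones, try a thinner shank. If cracks stay straight while lubrication lowers entry and withdrawal forces, keep the tip and work on the coating.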